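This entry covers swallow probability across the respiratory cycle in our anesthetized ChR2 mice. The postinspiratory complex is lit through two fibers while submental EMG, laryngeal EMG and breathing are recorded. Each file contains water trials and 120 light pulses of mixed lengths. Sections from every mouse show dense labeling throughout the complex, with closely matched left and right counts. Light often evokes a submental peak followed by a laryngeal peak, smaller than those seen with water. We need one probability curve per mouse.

Paired bursts can mislead when expression is sparse and uneven, because partial recruitment may give a reversed response that lasts only as long as the light. These mice have dense, balanced expression, so ordinary scoring applies.

1. Review the water trials first, because they show each animal's normal sequence. If water failed to evoke swallowing, check the anesthesia record, since the mouse may have been too deep.
2. Score each pulse as a swallow, laryngeal activation or no response. The usual submental-then-laryngeal sequence that runs to completion is a swallow, while mainly laryngeal activity that follows the light is laryngeal activation.
3. Keep the smaller swallows. Those evoked by light can be roughly a third shorter than water swallows and have about half the submental amplitude, so matching by size would discard real events.
4. Bin pulses by respiratory phase at light onset, because swallows come most readily during inspiration and just after it. Expect few late in expiration.
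5. Divide swallows by pulses in each bin, since bins receive unequal numbers of pulses. Plot each mouse's curve and summarize the cohort as one group.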